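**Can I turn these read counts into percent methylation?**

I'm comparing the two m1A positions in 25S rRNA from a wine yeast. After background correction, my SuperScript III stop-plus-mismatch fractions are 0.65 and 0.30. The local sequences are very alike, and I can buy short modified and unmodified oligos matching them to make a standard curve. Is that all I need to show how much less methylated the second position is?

When reverse transcriptase meets m1A, it stops, inserts a wrong base or inserts the correct T. You count only the first two outcomes, and their share can differ between similar-looking sites. Your second position may therefore be just as methylated, or more so. Short, weakly structured oligos tend to arrest the enzyme strongly, so their curve may underestimate native occupancy.

Treat both numbers as unranked lower bounds, assuming stopped and extended cDNAs are recovered equally. Isolate each site's fragment from the same RNA, run nucleoside LC-MS with an isotope-labelled standard, and multiply m1A/A by the fragment's adenosine count. Compare those values, allowing roughly 10% error.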